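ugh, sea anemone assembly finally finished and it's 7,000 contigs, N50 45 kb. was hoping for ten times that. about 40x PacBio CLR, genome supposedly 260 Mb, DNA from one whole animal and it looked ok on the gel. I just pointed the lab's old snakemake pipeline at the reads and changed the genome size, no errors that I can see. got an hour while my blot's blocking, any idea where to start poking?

Start with total assembly length, since my first bet for an anemone is heterozygosity. Run seqkit stats -a on the contigs and reads, then open the pipeline config.

1. A total well above 260 Mb suggests separated haplotypes, especially with many duplicated BUSCOs. Use purge_dups, though that alone won't give tenfold.
2. Extra sequence could also be symbionts or food, which dilute your 40x. Plot contig GC against depth and filter foreign clusters.
3. A short total suggests inherited settings. Look for subsampling, wrong presets or noisy reads treated as corrected, and check how many bases survive each step. If CONSENT replaces Canu's own correction, rerun Canu from raw reads, since that pairing can fragment contigs and lose sequence.
4. A read N50 below about 10 kb may mean resequencing, as ordinary gels hide shearing.

Before returning to your blot, launch Flye with --pacbio-raw on the original reads. A big improvement implicates the pipeline.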